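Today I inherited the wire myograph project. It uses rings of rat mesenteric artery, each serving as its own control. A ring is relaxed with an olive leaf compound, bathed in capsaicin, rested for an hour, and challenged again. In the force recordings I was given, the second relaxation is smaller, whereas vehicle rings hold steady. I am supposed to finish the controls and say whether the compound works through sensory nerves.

Most people would first confirm that acetylcholine still relaxes the rings. I can't rely on that, because capsaicin-released calcitonin gene-related peptide can silence endothelial nitric oxide (NO) while prostanoids fill the gap. That evidence comes from perfused beds, so my rings need checking.

I'll give spare capsaicin and vehicle rings 10 µM indomethacin, starting 15 minutes ahead, contract them with sodium-substituted 70 mM KCl, and test 100 nM acetylcholine at the hour. If relaxation drops but an NO donor still works, endothelial impairment could explain my supposedly neural effect.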